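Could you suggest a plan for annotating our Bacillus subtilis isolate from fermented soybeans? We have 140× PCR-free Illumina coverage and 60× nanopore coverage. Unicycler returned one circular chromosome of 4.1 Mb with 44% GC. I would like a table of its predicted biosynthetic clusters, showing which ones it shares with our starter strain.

Use the assembly you have. Run antiSMASH on both genomes with identical settings, pair the clusters by nucleotide alignment, and tabulate those detected, naming the assembler.

Unicycler can drop whole clusters when extreme base composition leaves holes in its Illumina graph, and that calls for a separate long-read assembly. Your genome is 44% GC, where Illumina coverage is usually even, so that concern does not apply. Reports of hybrid completeness do vary between labs, so glance over read coverage during routine quality control, then proceed with the table.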